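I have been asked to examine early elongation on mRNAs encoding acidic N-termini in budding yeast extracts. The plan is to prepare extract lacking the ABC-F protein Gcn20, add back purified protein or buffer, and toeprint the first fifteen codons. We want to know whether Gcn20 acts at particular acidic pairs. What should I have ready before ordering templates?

What catches my eye is the combination of an ABC-F factor and early acidic pairs. In purified E. coli reactions, such a pair can make translation respond to EttA while leaving both the buffer and active-factor lanes blank. ATPase-deficient EttA-EQ2 uncovers the site. That establishes nothing about yeast extract, but it gives me a reason to check.

First I need reporter assays to see whether any template responds to Gcn20. For responders, I will add a lane with Gcn20 carrying glutamine in place of both catalytic glutamates. I will try both proteins at 5 µM, a guess taken from EttA.

The bacterial mutant also holds ribosomes at initiation, so I want a start marker. Cycloheximide added before the mRNA should provide one in yeast. All three treatments must also run on a template with the pair changed to Asn or Gln, and I will credit the motif only with bands that vanish there. Empty lanes will not disqualify a responder.

I will order the templates as native and neutralised pairs, together with the mutant construct.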